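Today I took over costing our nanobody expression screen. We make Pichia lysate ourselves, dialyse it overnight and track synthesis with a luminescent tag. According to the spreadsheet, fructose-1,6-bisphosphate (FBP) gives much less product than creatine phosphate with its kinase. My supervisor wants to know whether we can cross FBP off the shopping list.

A gap like this can arise because dialysis probably washes out small molecules that glycolysis needs, handicapping FBP while sparing the self-contained creatine system. So I will first remake the lysate and leave half undialysed. There, FBP might give about double the creatine yield. The evidence is slim, so I will test both sources in both halves at 20 mM, with 35% lysate, one reporter and no-template blanks. Replacing NAD and phosphate is apparently no shortcut, and NAD can lower crude yields. FBP stays on the list until I know.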